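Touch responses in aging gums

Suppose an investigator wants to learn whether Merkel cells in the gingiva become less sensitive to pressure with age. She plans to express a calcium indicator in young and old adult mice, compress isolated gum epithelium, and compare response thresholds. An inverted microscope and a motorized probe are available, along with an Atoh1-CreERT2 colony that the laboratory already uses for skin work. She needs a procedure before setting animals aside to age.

Establish that the labeled cells are Merkel cells before committing to a cross. Atoh1-CreERT2 can label mostly other cells in adult oral epithelium. These also respond to compression, and their real calcium signals pass motion controls, so an apparent aging effect could belong to another cell type. Extra tamoxifen is unlikely to help.

1. Start with VGLUT3-Cre driving GCaMP6f. In gingiva, accept only clustered cells, which are nearly all Merkel cells, whereas most scattered cells are not. Some sensory neurons are also labeled.

2. Stain gingival whole mounts at each age for GFP and keratin 8 (K8). Divide double-positive cells by GFP-positive cells for specificity, and by K8-positive cells for coverage. Substitute areas if boundaries are indistinct. Specificity decides whether responses can be attributed. The evidence against Atoh1-CreERT2 is narrow, so the existing colony is acceptable if it passes.

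3. Digest the gingiva in dispase for 2–3 hours at room temperature and peel off the epithelium. Lay it basal side down on a coverslip, cover it with about a millimeter of 1.5–2% low-melting agarose, and image from below.

4. Press the agarose with a flat probe for about one second every 45–90 seconds, increasing displacement stepwise. Expect thresholds of roughly 100–500 µm.

5. Register the movie, remove defocused frames, and subtract background. Calculate (F − F0)/F0, with F0 as baseline fluorescence, for individual cell bodies about 9–12 µm across. Reject irregular patches and cells that never recover.

6. Apply 75 mM KCl to check viability. Nearly all Merkel cells should respond, although only about a fifth may respond to pressure. Co-expressed tdTomato helps count silent cells, but check for bleed into the green channel.

Compare ages using the accepted cells only. To ask whether a response requires Merkel cells at all, image Fura-2-loaded tissue from epithelial Atoh1 knockouts.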